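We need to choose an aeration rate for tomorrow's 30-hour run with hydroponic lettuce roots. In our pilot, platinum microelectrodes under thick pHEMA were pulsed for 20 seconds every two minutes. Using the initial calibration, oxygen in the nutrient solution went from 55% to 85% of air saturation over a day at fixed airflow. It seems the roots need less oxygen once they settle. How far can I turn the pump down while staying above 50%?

Keep the airflow unchanged for now. Pulsing these coated electrodes 720 times can inflate their current by more than half, even if oxygen replenishes between readings. That could explain your whole rise, so reducing aeration might starve the roots.

Repeat the pilot with fresh, calibrated sensors, limiting pulses to tolerable drift divided by gain per pulse. Allowing 3% at roughly 0.1% each gives 30 pulses, or hourly readings. That rate is uncertain, so check it alongside in protein-free buffer at fixed oxygen and temperature. Reduce airflow only if the surplus remains.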